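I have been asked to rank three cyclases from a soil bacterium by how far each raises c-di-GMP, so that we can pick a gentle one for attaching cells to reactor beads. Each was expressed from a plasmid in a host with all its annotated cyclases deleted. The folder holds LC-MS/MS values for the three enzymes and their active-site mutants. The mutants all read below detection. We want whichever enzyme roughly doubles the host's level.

To find a doubling I need the host's own level, and nothing in this folder measures it. A dead cyclase can push c-di-GMP below detection in a deletion strain that otherwise holds about as much as wild type. Such a pool could come from a pseudogene whose catalytic domain survives beyond a premature stop. Judged against its mutant, an enzyme that adds almost nothing could look strong.

I will request a run with empty vector in both the host and wild type, alongside all six constructs, matching inducer, antibiotics and growth phase. For each enzyme, I will divide its value by the empty-vector host's value and look for a ratio near two. Mutant minus empty vector will show whether the dead protein lowers the pool here, which needs checking because reports are few and mixed. The bead assay gets the same controls.

If empty vector is also undetectable, I can give only lower bounds on the ratios. For now, I can say that the enzymes make c-di-GMP, but the choice must wait.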